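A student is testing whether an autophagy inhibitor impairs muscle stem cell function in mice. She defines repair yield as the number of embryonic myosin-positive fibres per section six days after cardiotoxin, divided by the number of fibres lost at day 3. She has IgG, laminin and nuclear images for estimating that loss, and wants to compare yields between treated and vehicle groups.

Dividing by all IgG-positive fibres could invent a repair defect. When autophagy is low, fibres throughout much of a muscle may admit IgG and internalise dystrophin without needing replacement. With R new, N necrotic and L leaky fibres, R/(N + L) shrinks the intended yield, R/N, by the factor N/(N + L).

Therefore, assign positives with normal size and contour, peripheral nuclei and no nearby infiltrate to L, and divide by N alone. Because evidence for survival comes from one mutant line, check that the same territory holds full-sized, peripherally nucleated fibres without embryonic myosin on day 6.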